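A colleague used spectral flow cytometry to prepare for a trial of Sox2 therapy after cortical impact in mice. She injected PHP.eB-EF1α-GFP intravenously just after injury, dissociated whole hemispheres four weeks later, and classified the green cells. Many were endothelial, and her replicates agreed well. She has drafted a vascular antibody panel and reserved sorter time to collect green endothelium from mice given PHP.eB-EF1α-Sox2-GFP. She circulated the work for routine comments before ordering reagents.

The cytometry may be sound, but it describes a vector she will not use for treatment. PHP.eB reaches the brain through endothelium, and both injury and cargo can change that tissue. A reporter can overstate a therapy's endothelial share by tens of times despite an identical capsid and promoter. The evidence is slim and does not establish what Sox2 does after trauma, so I recommend the following pilot. The first step matters most.

1. Give injured mice Sox2-GFP at the dose, route and time planned for therapy. Run injured and healthy GFP-only groups beside them. Because Sox2 may alter cell identity, add independent lineage tracing while retaining the cargo.

2. Sample near days 3 and 7 as well as week four. Endothelial and astrocytic expression can come and go before a late harvest.

3. Identify cells using CD31, NeuN, GFAP, Iba1 and Olig2, together with GFP and Sox2. Use companion sections, since dissociation loses many adult neurons. Measure the entry receptor Ly6A too, treating any association with labeling as correlational.

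4. Analyze the lesion core, surrounding tissue and contralateral side separately. Obtain densities from the sections, because a smaller lesion changes the tissue behind each percentage.

5. Size each vector's sort from its own cytometry. Divide the cells needed by the product of green cells recovered per mouse and the target fraction to get mice per pool. If green endothelium is rare, consider collecting all CD31-positive cells.

6. Assay apparently negative populations for vector-derived Sox2 RNA and vector genomes, since cells can be affected without visible GFP. Avoid comparing total green pools between vectors, which would mix treatment effects with differences in cell type.

Should vascular labeling fall, these counts alone will not distinguish altered barrier crossing from silencing, weaker expression or cell death. The map will also need repeating for another route, and Ly6A-dependent entry does not carry over to primates.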